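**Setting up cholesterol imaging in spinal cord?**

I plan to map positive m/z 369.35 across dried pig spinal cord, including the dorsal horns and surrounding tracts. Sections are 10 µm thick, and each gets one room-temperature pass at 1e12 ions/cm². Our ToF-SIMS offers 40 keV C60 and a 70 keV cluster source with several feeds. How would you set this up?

**Best answer**

You have a fixed budget of impacts and probes of differing harshness. The mildest looks attractive, but a detector only counts what has been both removed and ionised, and a mild probe may do little of either.

Your horns are grey matter, so they would probably vanish first and look falsely cholesterol-free. In dried brain, Ar/CO2 can nearly lose grey matter, and 40 keV C60 gives more m/z 369 even while breaking more molecules, perhaps through greater sputtering. Yet C60 misses grey matter in some labs too.

For cord this is only a suspicion, so test it. Begin with water clusters of about 20,000 molecules, which show both tissue types in brain. On a spare section, compare all three beams at your dose and polarity, using about five areas each in horn and tract. Keep whichever shows the horns best.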